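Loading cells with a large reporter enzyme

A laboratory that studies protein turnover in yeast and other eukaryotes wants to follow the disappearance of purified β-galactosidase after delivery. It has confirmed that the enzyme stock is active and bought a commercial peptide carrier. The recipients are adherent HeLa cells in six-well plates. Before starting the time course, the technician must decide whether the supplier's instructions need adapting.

Special preparation becomes a question when the recipients are yeast. There, workers may needlessly digest the wall, although Xfect peptide loads intact Saccharomyces cerevisiae and Candida utilis about as well as spheroplasts, and effort is better spent on buffer and growth phase. HeLa cells have no wall, and the reagent was designed for mammalian cultures. Follow the supplier's instructions: form the complexes, apply them in the recommended medium for the stated time, wash, and begin sampling. Include a well receiving enzyme alone. Nothing here calls for a yeast suspension buffer.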